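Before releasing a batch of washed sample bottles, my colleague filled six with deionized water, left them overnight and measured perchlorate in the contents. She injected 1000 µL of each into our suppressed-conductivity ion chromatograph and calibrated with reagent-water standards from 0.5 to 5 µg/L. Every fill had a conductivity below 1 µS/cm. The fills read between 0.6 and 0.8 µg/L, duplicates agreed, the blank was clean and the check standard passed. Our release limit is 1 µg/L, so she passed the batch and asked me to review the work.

Her calibration is appropriate, and her decision stands.

Readings just under 1 µg/L from a large injection deserve a look at what else is in the water. When a sample carries tens of mg/L of chloride and sulfate, as tap water often does, those anions form a large peak with a long tail. Perchlorate elutes on that tail and is integrated poorly, so it can read a third to a half low against clean standards. The loss increases with larger injections and lower concentrations, and neither duplicates nor check standards expose it.

Here, however, every fill had a conductivity below 1 µS/cm. That leaves room for less than about 1 mg/L of dissolved salts, far too little to produce such a tail. Her samples are essentially the same water as her standards, so the review follows the usual steps.

1. Confirm that the blank has no perchlorate peak and that the check standard is within its acceptance range. Both conditions were met.
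2. Confirm that the readings lie within the calibrated range. All six fall between the 0.5 and 5 µg/L standards, which were run for this purpose.
3. Check the retention times and integration baselines against the standards, as for any run.
4. Calculate each concentration as (peak area − intercept) / slope, using the reagent-water line.
5. Compare the results with the limit under the lab's normal uncertainty rule, and sign off the values as measured.

There is no reason to use cleanup cartridges or a smaller injection. Dividing by a recovery borrowed from tap water would inflate these results and could fail acceptable bottles.

Experience with the salt effect is mixed among laboratories. If she later takes on tap water, she should check it on this instrument by comparing a 1 µg/L spike in similar perchlorate-free water with an equal clean standard.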